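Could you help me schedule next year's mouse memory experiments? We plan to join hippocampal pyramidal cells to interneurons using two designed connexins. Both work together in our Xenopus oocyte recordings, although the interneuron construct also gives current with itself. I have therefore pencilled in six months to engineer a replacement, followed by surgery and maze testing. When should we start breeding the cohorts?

Set the breeding date after checking whether you need that replacement. Self-coupling seen in oocytes may be undetectable in mammals, though the precedent is a lone variant. Begin with paired recordings in Cx43/Cx45 double-knockout HEK cells, covering the partners together, each alone and untransfected controls. If the partners conduct and both single-variant conditions match background tightly enough to exclude relevant leakage, drop the engineering and start breeding. Include control mice expressing each variant in both cell types. If the interneuron construct still couples to itself, keep your six months.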